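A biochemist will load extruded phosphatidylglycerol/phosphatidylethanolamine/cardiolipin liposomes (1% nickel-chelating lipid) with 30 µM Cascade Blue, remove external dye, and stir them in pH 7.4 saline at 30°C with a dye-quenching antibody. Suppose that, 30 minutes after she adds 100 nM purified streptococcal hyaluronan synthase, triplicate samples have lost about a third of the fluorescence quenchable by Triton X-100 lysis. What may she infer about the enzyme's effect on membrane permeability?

The antibody cannot cross an intact bilayer, so falling fluorescence means that dye and antibody have gained access to each other. Unaided escape would have to run at roughly 1.4% per minute, a half-time near 50 minutes, to explain the result. Cascade Blue carries three sulfonates, and intact liposomes ordinarily retain such dyes for many hours or days. A few percent at most is a reasonable estimate at 30°C, far short of a third, and a buffer-only trace would confirm it.

The amounts also help. A 100 nm vesicle loaded at 30 µM holds roughly eight dye molecules, so self-quenching is negligible. Assuming 50 µM lipid, total dye is only a few nanomolar, easily covered by antibody, and there are over a hundred enzyme molecules per vesicle. One continuously open, dye-sized pore would empty a vesicle within about a second. Partial release over 30 minutes therefore suggests slow insertion, rare openings or a susceptible subset of vesicles, and does not measure transport speed.

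The route is less certain. A purified membrane enzyme usually brings detergent, plausibly tens of micromolar here, and protein accumulating on the nickel lipid could itself disturb the bilayer. Either could contribute appreciably.

She may infer that the enzyme preparation makes these membranes more permeable, releasing about a third of the trapped dye, less a small background. Assigning that effect to the synthase itself requires a detergent-matched blank and an unrelated membrane protein control. The result is compatible with a pore, but does not establish one or demonstrate hyaluronan translocation.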